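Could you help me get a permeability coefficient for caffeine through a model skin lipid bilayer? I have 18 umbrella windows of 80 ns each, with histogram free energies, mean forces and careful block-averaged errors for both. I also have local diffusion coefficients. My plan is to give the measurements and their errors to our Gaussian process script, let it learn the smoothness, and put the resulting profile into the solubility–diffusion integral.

Infer two noise variances together with the kernel parameters, one shared by the histogram values and one by the mean forces. Your block errors measure only sampling scatter, whereas the noise must also cover what the kernel cannot describe. Otherwise the length scale can collapse and distort the barrier, on which permeability depends exponentially.

Add blockdiag(σf²I, σd²I) to the kernel covariance, and sample both noise levels, the length scale and the amplitude under broad priors. Expect noise above your block errors. Then evaluate the permeability integral for each sampled profile and report the spread.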